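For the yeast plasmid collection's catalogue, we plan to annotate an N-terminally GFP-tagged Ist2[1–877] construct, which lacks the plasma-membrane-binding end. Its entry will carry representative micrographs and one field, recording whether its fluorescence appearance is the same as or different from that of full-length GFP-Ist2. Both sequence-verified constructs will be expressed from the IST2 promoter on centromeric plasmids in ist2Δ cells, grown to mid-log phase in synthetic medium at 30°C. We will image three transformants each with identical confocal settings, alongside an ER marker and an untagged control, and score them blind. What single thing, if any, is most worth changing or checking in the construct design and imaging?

Your images will register where GFP fluorescence sits, at optical resolution, and the catalogue field asks only whether that pattern differs between constructs. Full-length Ist2 should appear at the cell periphery, in cortical ER. Without its plasma-membrane-binding end, it should remain an ER membrane protein but spread more generally, including around the nucleus.

A peripheral signal could look the same for different reasons. Other tethers maintain cortical ER in ist2Δ cells, and confocal imaging cannot resolve that ER from the plasma membrane, so an untethered protein can still outline the cell. This would undermine a claim about tethering, but you are recording appearance. Ordinary sections through the cell centre will show any perinuclear gain, and your ER marker identifies that ring. There is also no endogenous Ist2 to recruit the truncated protein to the cortex.

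An apparent difference could come from expression level, since centromeric plasmids vary somewhat in copy number and are occasionally lost. The shared native promoter, matched growth, three transformants and blind scoring make it unlikely that such variation would be mistaken for a consistent difference. If the truncation itself makes the protein less abundant, or leads to GFP accumulating in the vacuole, that is a real feature of how the construct looks, and your micrographs will document it. A blot would help explain such a pattern but would not change the entry.

Weak signal could leave you comparing autofluorescence in both strains, which the untagged control at identical settings will reveal. Sequence verification excludes a cloning error as the reason for dark cells. Finally, the N-terminal tag is common to both constructs and leaves the C-terminal binding region free in the full-length reference.

I see little risk of a misleading annotation for the field as you have defined it. Nothing in the design or imaging needs changing, so go ahead as planned.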